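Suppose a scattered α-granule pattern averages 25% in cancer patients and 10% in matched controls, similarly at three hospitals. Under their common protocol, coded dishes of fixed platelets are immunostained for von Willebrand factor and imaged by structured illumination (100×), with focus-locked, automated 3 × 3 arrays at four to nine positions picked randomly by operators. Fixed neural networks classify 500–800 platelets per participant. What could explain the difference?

If this difference were false, its cause would have to track diagnosis at three hospitals while escaping coding and automated scoring. Field selection is one candidate, since positions picked by people are not truly random. Operators might favour sparse, attractive areas where platelets look different. However, the dishes are coded, each position triggers a whole array, and the classifier is fixed. Producing a 15-point gap would require strong spatial variation in pattern together with consistently different choices for patients, which is implausible.

Working further back leads to handling before fixation, which coding cannot protect. Longer delays or different collection routes for patients could alter platelet shape and granule position. That would have to convert roughly one in six otherwise unscattered platelets, to a similar extent at each hospital, despite a common protocol. Collection records could reveal such an imbalance, but nothing given suggests one.

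The likeliest explanation is a real difference in platelet granule organisation associated with having cancer. Altered platelet production, turnover or exposure to inflammatory and tumour signals could each contribute, although these data neither distinguish those mechanisms nor establish specificity for cancer.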